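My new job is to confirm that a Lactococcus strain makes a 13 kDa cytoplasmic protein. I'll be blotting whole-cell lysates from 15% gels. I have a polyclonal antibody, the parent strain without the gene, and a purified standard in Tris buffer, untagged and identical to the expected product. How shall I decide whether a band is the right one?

The obvious worry is a tag making the standard heavier, but this one has none. What remains unequal is the company that the protein keeps: almost nothing in one lane, a cell's entire contents in the next. Background material can displace a signal even when the thing producing it is unchanged.

I know that E. coli lysate holds back the small subunit CfaB, so that it runs above purified CfaB. I can't assume that for another protein, organism and gel. Still, if it happens here, I might dismiss the real band and rebuild a perfectly good strain.

So my reference on the very first gel will be standard added to parent lysate, ahead of the sample buffer, at roughly the test band's strength. I'll match growth and cell equivalents, then run pure standard, spiked parent, test strain and plain parent together. Any gap between the first two will measure the lysate's effect. I'll accept a band that is level with the spiked parent and absent from the plain one.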